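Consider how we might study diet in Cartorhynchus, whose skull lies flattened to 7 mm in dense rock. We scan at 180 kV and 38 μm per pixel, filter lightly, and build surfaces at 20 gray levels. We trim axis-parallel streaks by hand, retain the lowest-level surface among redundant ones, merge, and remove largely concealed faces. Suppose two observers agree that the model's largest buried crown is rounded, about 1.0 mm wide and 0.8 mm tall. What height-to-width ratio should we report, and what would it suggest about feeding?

The arithmetic gives 0.8 divided by 1.0, but I want to know whether those dimensions belong to the tooth or to the processing, since two observers viewing one model would share its errors.

Could trimming and discarding surfaces have deleted real anatomy? Thin, faint bone could certainly be lost. This crown, however, spans about 26 by 21 voxels, and a compact dome looks quite unlike an axis-parallel streak. Keeping the lowest-level surface generally preserves the most inclusive outline, while removing concealed faces mainly clears internal duplicates. To disguise a tall piercing tooth with a ratio of 1.5, we would have had to erase about 0.7 mm, or 18 voxels, and leave a convincingly rounded top. That seems unlikely.

The inclusive threshold and light filtering could instead swell or smooth the crown. An error of roughly one voxel on each boundary would move the ratio only between about 0.7 and 0.95, so it would still be a low crown. Smoothing at that scale could hide fine ridges, but not a substantial cusp.

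I also wonder about flattening. A 1 mm crown fits easily within a 7 mm skull, and small, stiff teeth tend to rotate or crack while the surrounding bones collapse. Compaction is therefore unlikely to have created the rounded shape. A look through the original slices for a continuous crown wall would check both breakage and trimming.

I would report a height-to-width ratio of about 0.8, measured along the tooth's own axes. A low, rounded crown suggests crushing, most plausibly of small, hard-shelled invertebrates given its size. That is a reasonable inference about tooth function, although it does not identify the prey or show that the animal ate nothing soft.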